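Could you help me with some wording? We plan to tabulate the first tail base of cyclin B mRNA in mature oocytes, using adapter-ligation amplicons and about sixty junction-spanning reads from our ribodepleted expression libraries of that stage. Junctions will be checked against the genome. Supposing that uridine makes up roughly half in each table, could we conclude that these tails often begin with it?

A striking percentage always makes me ask what all the observations behind it have in common. If they passed through one procedure, its distortions recur in every one, and their agreement promises more certainty than it should. With tails, ligation-PCR amplicons can show uridine rivaling adenosine at the first position when other methods find little, for reasons nobody knows.

For that to fool you, though, the claim has to rest on that preparation alone. Your expression libraries involve no adapter-anchored, gene-specific PCR, and they cover the same transcript and stage. Sixty reads are enough to tell a half from a few percent.

So yes, with that result you would have both position and frequency from independently prepared libraries. Give the counts from each table, and write that these tails often begin with uridine.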